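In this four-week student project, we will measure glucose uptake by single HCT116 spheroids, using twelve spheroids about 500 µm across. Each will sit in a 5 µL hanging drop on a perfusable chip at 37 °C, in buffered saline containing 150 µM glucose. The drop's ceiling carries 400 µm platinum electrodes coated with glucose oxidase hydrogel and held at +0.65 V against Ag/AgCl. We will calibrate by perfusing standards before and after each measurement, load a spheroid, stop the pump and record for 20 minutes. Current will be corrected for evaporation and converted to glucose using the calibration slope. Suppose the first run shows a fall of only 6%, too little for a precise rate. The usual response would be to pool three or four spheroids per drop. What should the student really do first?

Pooling helps only if the small fall in current reflects small uptake. The drop holds 750 pmol of glucose, so 6% would correspond to 45 pmol. Evaporation could hide a larger loss but is already corrected, and the bracketing calibrations should reveal drift. Slow uptake is plausible, since 150 µM is far below the millimolar half-saturation of typical glucose transporters.

However, glucose also enters the hydrogel, where the oxidase consumes it. Assuming a typical diffusion coefficient of 9 × 10⁻⁶ cm²/s, the diffusion limit for one 400 µm disc (four times the product of coefficient, radius and concentration) is about 0.11 pmol/s, or 130 pmol in 20 minutes. The real coating will take less, but its consumption could rival the apparent loss. Alone, that would mean the spheroid takes up even less than it seems to.

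The consumed glucose also yields hydrogen peroxide, and only part of that is oxidised at the platinum. The rest can diffuse into the drop. During calibration, perfusion carries it away. With the pump stopped, it can accumulate in 5 µL and return to the electrode, where it is read as glucose. No catalase layer is described to prevent this. Because such electrodes can respond considerably more strongly to peroxide than to the same concentration of glucose, a few micromolar could hide a substantial part of the fall. The spheroid may clear some peroxide, but pooling would then change both uptake and background, and would reduce twelve individual measurements to three or four averages.

The student should first record spheroid-free drops for 20 minutes with the pump stopped, with and without catalase in the saline, calibrating in each solution. A higher relative trace without catalase would indicate peroxide accumulation, in which case single spheroids should be rerun with catalase and corrected against the matching blank. Confidence is high that this should precede pooling, although peroxide masking remains a risk until tested.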